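A test that recognises one version of its target reports other versions as missing.

Oceanographers count Richelia, a bacterium living inside diatoms, by its orange glow on filters. In some blooms it glows red, for unknown reasons, and blends with the host's chloroplasts. Occupied diatoms are then scored as empty.

Microbiologists identify livestock strains of Staphylococcus aureus CC398 by three DNA variants. These mark the lineage common in Europe and North America, so a separate animal lineage in China gets labelled human. Both tests rely on a dispensable feature.

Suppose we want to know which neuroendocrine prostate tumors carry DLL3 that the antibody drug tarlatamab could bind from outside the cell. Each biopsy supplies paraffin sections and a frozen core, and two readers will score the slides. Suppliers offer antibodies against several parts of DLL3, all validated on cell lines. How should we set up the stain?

Here too, one feature will represent the whole target. An antibody's recognition site, or epitope, corresponds to the orange glow or the three variants, and DLL3 lacking it would go uncounted.

In small cell lung cancer, altered splicing of DLL3's cytoplasmic tail can apparently leave circulating tumor cells negative with a tail antibody although the tumor responds to tarlatamab. Control lines give no warning. The evidence is thin, so treat this as a suspicion to check in prostate tissue.

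1. Choose an extracellular antibody, preferably matching the drug's site, and validate it with our fixation.
2. Report any tail-only negative as "cytoplasmic epitope not detected".
3. Before calling that tumor target-negative, stain the extracellular domain and sequence the tail-encoding RNA from the frozen core, alongside a positive control.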